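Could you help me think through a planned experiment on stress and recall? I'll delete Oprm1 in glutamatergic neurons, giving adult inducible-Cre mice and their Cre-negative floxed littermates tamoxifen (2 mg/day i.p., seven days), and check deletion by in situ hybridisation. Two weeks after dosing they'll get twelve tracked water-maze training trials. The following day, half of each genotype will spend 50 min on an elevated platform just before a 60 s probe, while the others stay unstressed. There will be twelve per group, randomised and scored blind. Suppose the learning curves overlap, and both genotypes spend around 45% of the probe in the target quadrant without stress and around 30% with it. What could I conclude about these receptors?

With a null result, I first wonder whether the receptors would really be gone. Two milligrams in a 25 g mouse is about 80 mg/kg, and seven daily doses is a substantial regimen for brain recombination. In situ hybridisation reports RNA, so protein could linger, and spare receptors might sustain signalling after a partial loss. But receptor turnover takes roughly hours to a few days. Even with a three-day half-life, fifteen days leaves about 3% in recombined cells. Provided the in situ shows loss in most of the relevant glutamatergic neurons, leftover receptor is an unlikely explanation.

Next I set tamoxifen clearance against the same wait. It and its active metabolites clear from mice over several days to around a week, so little should remain. Both genotypes receive it, and normal learning with a clear stress effect would show that the assay still works.

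Then I ask whether the readout runs out of room. Stress takes target time from 45% to 30%, with chance at 25%. That leaves only five points for detecting a worse impairment, but fifteen for detecting protection, which is what I would expect if these receptors mediated the effect. Assuming a standard deviation of roughly ten points, twelve per group gives a 95% interval of about twelve points either way on the difference between the two stress effects. That argues against full protection while allowing a partial contribution.

I would conclude that μ-opioid receptors in the targeted adult glutamatergic neurons are not required for this acute stress to impair recall, and that their loss has no evident effect on learning or unstressed recall in this task. I would report the genotype-by-stress interaction with its interval, and name the regions where deletion was confirmed. The result leaves open a role for the same receptors on other cells, such as GABAergic interneurons.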